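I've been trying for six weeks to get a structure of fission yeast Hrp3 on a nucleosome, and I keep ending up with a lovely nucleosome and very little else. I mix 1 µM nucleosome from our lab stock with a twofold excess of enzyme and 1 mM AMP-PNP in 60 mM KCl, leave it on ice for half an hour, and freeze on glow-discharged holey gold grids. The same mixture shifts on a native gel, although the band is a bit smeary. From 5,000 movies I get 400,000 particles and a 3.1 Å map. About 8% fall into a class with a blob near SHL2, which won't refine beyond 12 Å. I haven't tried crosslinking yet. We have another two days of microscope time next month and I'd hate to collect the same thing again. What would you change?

I'd switch to ADP-beryllium fluoride and crosslink the complex, after checking that your stock nucleosome has linker DNA. Most likely Hrp3 binds loosely and comes off during freezing. A smeary shift doesn't establish a stable complex, and 32,000 particles stalling at 12 Å suggests the remaining enzyme is mobile too.

- Check the DNA first. Hrp3 is a Chd1 relative whose DNA-binding domain should engage linker, so a 147 bp core is a poor substrate. I'd use about 40 bp on one side and 10 to 30 bp on the other.
- Replace AMP-PNP, which often fails to hold remodeler motors closed. ADP-beryllium fluoride has worked well for Chd1. Start with 1 mM ADP, 1 mM BeSO4, 5 mM NaF and 3 mM MgCl2, and incubate for 15 to 30 minutes at room temperature. Handle the beryllium as a carcinogen.
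- Crosslink in HEPES with 0.05 to 0.1% glutaraldehyde for ten minutes on ice, quench with Tris, and remove aggregates by gel filtration. If that gives a mess, try GraFix on a 10 to 30% glycerol gradient, removing the glycerol afterward. Keep the nucleotide mixture present throughout.
- If a good complex still falls apart on grids, suspect the air-water interface. Try about 0.05% octyl glucoside with more concentrated sample, or graphene oxide with less.

Choose conditions on native gels first, comparing nucleotides at one, two and four enzymes per nucleosome. You want a sharp shifted band with little free nucleosome. Mass photometry is a useful check on stoichiometry if you have access.

Meanwhile, repick your existing movies with Topaz trained on the bound class, use a larger box, and classify without alignment using a mask around SHL2. Check both sides, since the nucleosome's pseudosymmetry can smear the density.

Before the session, collect a few hundred screening movies on your best two or three grids. Commit the two days to one that shows clear Hrp3 density in 2D classes.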